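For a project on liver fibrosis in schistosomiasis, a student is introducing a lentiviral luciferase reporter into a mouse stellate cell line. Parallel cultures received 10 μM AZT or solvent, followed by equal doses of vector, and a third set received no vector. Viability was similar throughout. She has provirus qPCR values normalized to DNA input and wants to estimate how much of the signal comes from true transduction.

After subtracting the no-vector background, write the untreated signal as U = T + C, where T comes from reverse transcription and C from carryover. A drug blocking a fraction f leaves D = (1 − f)T + C, so U − D = fT.

In intact schistosomula, f can be near zero. The difference then vanishes despite integration, and heated vector and junction sequencing must decide instead.

These are mouse cells, which take up and activate AZT, so f should approach one. She can therefore use (U − D)/U as usual to estimate the share attributable to transduction.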